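In rich broth, Candida yeast lacking the wall-cutting enzyme Cht3 stay attached after dividing. A whole cluster grows into one colony or passes through a cytometer as one event, so cell counts fall and each supposed cell looks too bright.

At overexcitable fly nerve-muscle junctions, small spontaneous voltage blips are larger than one packet of transmitter should produce, probably because several packets are released together. Taking each blip as one packet then undercounts the packets per nerve impulse. In both cases, a group is entered in the records as an individual.

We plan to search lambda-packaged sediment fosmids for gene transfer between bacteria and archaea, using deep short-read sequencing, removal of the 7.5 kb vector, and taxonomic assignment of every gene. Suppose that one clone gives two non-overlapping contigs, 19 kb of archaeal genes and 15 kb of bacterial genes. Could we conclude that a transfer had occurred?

The inference treats each clone as one fragment, although joined fragments would also be recovered as a single clone. The clone corresponds to the cluster or blip, and its inserts to the cells or packets. Undercounting them would turn a laboratory ligation into an evolutionary event.

One circle can hold two independent inserts separated by two complete vector copies. Short reads collapse the copies, and vector removal erases the evidence. The ordinary 34 kb total doesn't exclude this, because two backbones bring it to 49 kb, inside the packaging range of roughly 38 to 52 kb. Before claiming a transfer:

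1. Restreak the clone to exclude a mixture.
2. Count vector junctions in untrimmed reads. One interrupted insert should give two, and two inserts four.
3. Assemble long reads with vector retained, requiring reads across each entire backbone into unique sequence on both sides.
4. Confirm with an enzyme that cuts once per backbone and nowhere else. A double construct gives two fragments.
5. If vector separates the contigs, assign their taxonomy independently and drop the transfer claim.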